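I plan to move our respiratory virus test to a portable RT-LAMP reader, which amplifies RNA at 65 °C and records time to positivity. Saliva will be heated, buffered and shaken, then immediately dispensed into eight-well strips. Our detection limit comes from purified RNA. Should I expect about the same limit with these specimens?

It could well be worse. You are transferring everything in a specimen into a reaction characterised without any of it, and bystanders often impede enzymes. In rapid Nanopore sequencing, for instance, adding more DNA extract can spoil the library, reportedly because its buffer comes along too.

Your unwanted cargo may be the solids that shaking suspends. If so, positives will appear late and weak ones will disappear. In extraction-free saliva RT-PCR this can happen, probably through inhibition, though the evidence across laboratories is uneven. LAMP uses different enzymes, so I can only suspect it.

Spike individual negative salivas with inactivated virus before heating. After buffering, test each freshly shaken, and again from the supernatant after at least five minutes at rest. If settling gives faster or more frequent detection, adopt it and measure your limit that way. Don't let a human control reassure you, because in RT-PCR some settled salivas lose viral signal while RNase P is fine. Send suspicious negatives for extraction.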